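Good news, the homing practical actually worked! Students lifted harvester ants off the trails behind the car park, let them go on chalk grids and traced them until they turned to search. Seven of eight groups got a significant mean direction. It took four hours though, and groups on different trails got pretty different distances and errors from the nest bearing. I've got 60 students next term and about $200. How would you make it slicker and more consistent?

Seven out of eight is a good result, so keep the design and standardise the capture. Trail differences are probably real: ants caught farther out have longer home vectors, and each trail offers different views. Bends may matter too. Some harvesters retrace a bent trail's legs after displacement, so they set off away from the nest bearing, and their first turn can be onto the next leg.

- Choose straight trails, flag a capture point the same distance from each nest, say 5 m, and take only homebound ants carrying seeds.
- Transfer ants in darkened tubes within a minute, using each once. Avoid fingers, and check for sting allergies.
- Chalk the grids beforehand, away from trails, with 25 cm squares and north marked. Size them from this term's longest runs.
- Measure error against the bearing from capture point to nest, which is what path integration predicts for a straight trail.
- Give everyone one stopping rule, such as the first turn over 90 degrees sustained for 10 cm, with a three-minute limit. If you must use a bent trail, trace for five minutes and compare headings with each leg's bearing before calling even an early turn search.

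Run 15 groups of four over two or three sessions, with ten ants per group. With assigned roles, matching gridded sheets and a shared spreadsheet for the Rayleigh test, about two hours is realistic. Allow roughly $80 for eight compasses, $50 for tapes, $40 for tubes and flags, and $30 for chalk and seed.

Pilot it the week before at the same hour, since activity depends strongly on temperature. If trails still differ, have each group sample two, so students can separate trail effects from observer effects.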